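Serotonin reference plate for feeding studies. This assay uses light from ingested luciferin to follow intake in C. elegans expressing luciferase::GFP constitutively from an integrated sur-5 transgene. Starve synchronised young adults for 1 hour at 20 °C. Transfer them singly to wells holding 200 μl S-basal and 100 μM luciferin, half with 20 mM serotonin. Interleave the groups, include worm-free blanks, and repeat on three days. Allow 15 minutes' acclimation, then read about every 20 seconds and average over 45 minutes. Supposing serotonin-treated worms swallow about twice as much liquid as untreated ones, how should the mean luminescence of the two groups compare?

I need light to be limited by luciferin delivery for this to work. The cuticle is a poor route of entry, so swallowing supplies most of the substrate, and internal concentrations should lie well below the 100 μM outside. Saturation would require much greater accumulation than I expect in worms without food. Serotonin stimulates pumping without bacteria, so the absence of food is appropriate.

Could serotonin dim the reaction itself? A 20 mM bath is concentrated, but the dose is high because little gets into the worm. Enzyme inhibition or ATP depletion would have to halve the light per unit of luciferin to erase the difference. That seems unlikely in a brief exposure after only an hour's fast. Serotonin salts could also shift pH and hence luciferin uptake, but the phosphate in S-basal limits this, and matching the pH of the two solutions is easy.

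I expect the serotonin group to be clearly brighter, with a blank-subtracted mean roughly twice that of untreated worms over the 45 minutes. The ratio may fall somewhat short of two if some luciferin enters independently of pumping or the drug response is still developing when reading starts.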